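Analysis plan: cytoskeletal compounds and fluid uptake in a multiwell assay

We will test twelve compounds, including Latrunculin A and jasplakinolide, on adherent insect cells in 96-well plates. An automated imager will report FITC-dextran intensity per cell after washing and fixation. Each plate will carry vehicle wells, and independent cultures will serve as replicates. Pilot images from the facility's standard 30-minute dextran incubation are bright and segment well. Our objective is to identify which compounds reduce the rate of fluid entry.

Primary endpoint. Compounds will be compared by their treated-to-vehicle ratio after a 1-minute pulse of 1–2 mg/mL dextran. Additions and washes will be staggered so that every well receives the same pulse. Weak signal will be addressed through imaging settings or dextran concentration, without extending the pulse.

Rationale. The standard incubation measures the balance of entry and exit. Cells can return around 40% of their dextran to the medium in five minutes, and latrunculin inhibits this return as well as entry. A compound that halves entry could thus score as inactive on every plate. Conversely, jasplakinolide can lower late accumulation with little effect on early uptake. Evidence for these patterns comes from one cell line at single doses, so we will verify the timing locally.

Time course. Further wells will receive 3-, 5- and 10-minute pulses. Compound exposure will always total 30 minutes, including the pulse.

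Efflux. Untreated cells will be loaded for two hours, washed, and chased in dextran-free medium containing compound or vehicle. We will measure the fraction remaining at 0, 1, 2, 3 and 5 minutes. All fixed samples will receive 30 mM ammonium chloride so that acid quenching of FITC is not counted as release.

Pulse validation. The initial fractional loss per minute will estimate the efflux constant k. The pulse must be shorter than about 0.2/k to keep the shortfall in measured entry within roughly 10%, and will be shortened if necessary. Because long loading can understate early recycling, we will also require approximately linear vehicle uptake around that pulse.

Interpretation. Ratios will be plotted against pulse length. An early deficit that fades, with slowed efflux, will be classified as inhibition of both entry and exit. No compound will be declared inactive without the short-pulse and efflux results. A null at longer times alone will be reported as unchanged net accumulation.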